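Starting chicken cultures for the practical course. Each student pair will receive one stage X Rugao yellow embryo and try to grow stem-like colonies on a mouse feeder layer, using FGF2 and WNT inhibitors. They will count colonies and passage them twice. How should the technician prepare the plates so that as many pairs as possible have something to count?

Nearly all such embryos give colonies on STO feeders, but only around one in ten does on primary mouse embryonic fibroblasts.

1. Plate mitomycin-inactivated STO on gelatin a day early, because extra inhibitors cannot compensate for primary feeders.
2. Supply avian knockout serum replacement medium with 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2, since higher FGF2 impairs passaging.
3. Finish well before passage six, when growth starts to fail.
4. Compare both feeders on pooled spare embryos before changing feeder, breed or medium, so that the class starts on plates that work.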